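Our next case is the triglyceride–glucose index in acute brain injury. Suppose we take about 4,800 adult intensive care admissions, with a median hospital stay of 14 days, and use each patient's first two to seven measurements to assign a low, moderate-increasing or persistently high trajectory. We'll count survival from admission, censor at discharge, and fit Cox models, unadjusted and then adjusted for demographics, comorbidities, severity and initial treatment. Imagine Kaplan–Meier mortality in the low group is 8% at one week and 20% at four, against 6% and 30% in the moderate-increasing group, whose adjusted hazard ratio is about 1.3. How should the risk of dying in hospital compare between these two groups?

Your curves cross, so start with what each period implies. In week one, 6% against 8% gives a hazard ratio of about 0.75. Among those surviving that week, mortality by week four is about 26% against 13%, a hazard ratio near 2.1. That reversal is too large for a single 1.3 to describe, even allowing for adjustment.

Next, consider what the group label responds to. It reflects glucose and triglycerides, but also surviving long enough to show a rise. Someone who dies after two low readings will probably be labelled low, even if their index would have climbed. Because your clock starts at admission, the increasing group gains protected time. If the index had no effect, you could still see this early advantage, since moving just a few deaths per hundred patients would produce it. Later rises may also reflect deterioration, feeding or propofol.

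Finally, censoring at discharge treats those who leave as having the same subsequent risk as those who remain. With a median stay of 14 days, most have left by week four, so 20% and 30% probably substantially overstate the proportions dying in hospital.

You can describe slightly lower early and roughly doubled later death rates among moderate-increasing patients still in hospital, but you cannot claim a uniform 30% excess or genuine early protection. Their overall risk is probably higher, although its size depends on discharge rates. Assign trajectories using only data before a fixed landmark, such as day seven, follow patients from there, and report period-specific hazard ratios and cumulative incidence with discharge as a competing event.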